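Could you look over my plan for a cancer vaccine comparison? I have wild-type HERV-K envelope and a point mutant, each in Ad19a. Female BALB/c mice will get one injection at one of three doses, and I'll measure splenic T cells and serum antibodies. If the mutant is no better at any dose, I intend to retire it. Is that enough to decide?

No. A HERV-K envelope mutant that ties with wild type in adenovirus in mice, even across doses, can induce stronger T cell and antibody responses as mRNA, and stronger antibody responses as adjuvanted protein.

If yours ties, make both constructs as mRNA in lipid nanoparticles. Prime and boost about ten mice per construct intramuscularly with 1.5 µg, splitting 100 µL between the hind legs, and repeat your assays. Expect lower responses than with Ad19a, so compare the mRNA groups with each other. Keep the mutant until you have that comparison.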